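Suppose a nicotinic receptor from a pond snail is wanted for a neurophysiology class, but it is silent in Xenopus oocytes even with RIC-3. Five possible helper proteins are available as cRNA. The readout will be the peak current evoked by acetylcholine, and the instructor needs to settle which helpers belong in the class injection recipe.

Most people would inject all five at once. But current reports the net effect of everything injected, so silence excludes each ingredient only if extra ingredients never hurt. They can hurt: NRA-2 with RIC-3 weakly rescues Brugia malayi ACR-16, while pools containing NRA-2 yield less or nothing. Single additions, however, would miss jointly required helpers.

Since the snail receptor's behavior is unknown, both tests follow. In one batch, on one day, record receptor plus RIC-3 alone, with each helper, and with all five, beside a proven relative. Choose the full recipe only if it matches or outperforms the best single helper.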